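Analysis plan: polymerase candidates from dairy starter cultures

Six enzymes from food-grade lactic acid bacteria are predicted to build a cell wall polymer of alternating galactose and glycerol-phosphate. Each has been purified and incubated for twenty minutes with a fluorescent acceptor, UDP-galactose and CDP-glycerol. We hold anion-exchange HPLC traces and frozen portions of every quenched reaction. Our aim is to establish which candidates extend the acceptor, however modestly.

Extension will be scored by polyacrylamide gel electrophoresis. On anion exchange, galactose shortens retention and glycerol-phosphate lengthens it, so an acceptor can gain five or more repeats and scarcely move. Counting later peaks could therefore exclude working enzymes.

Samples will be mixed with an equal volume of 2 M sucrose and separated on 25% gels, each carrying unreacted acceptor. We will prepare no-enzyme, no-acceptor and single-donor controls, plus a reaction with a known active polymerase. Gels will be imaged for fluorescence, which should reveal chains too short to stain, and then stained with Alcian blue and silver. A candidate will count as active if it gives an acceptor-dependent ladder or smear distinct from both the acceptor and the single-transfer product.

HPLC will serve only to document single transfers and longer polymers. An unmoved peak with both donors present will be recorded as inconclusive.

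Evidence for this cancellation comes from one polymer family on one column type. Before scoring, we will run known short products by both methods to measure our column's blind range and confirm that the gel separates them from acceptor.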